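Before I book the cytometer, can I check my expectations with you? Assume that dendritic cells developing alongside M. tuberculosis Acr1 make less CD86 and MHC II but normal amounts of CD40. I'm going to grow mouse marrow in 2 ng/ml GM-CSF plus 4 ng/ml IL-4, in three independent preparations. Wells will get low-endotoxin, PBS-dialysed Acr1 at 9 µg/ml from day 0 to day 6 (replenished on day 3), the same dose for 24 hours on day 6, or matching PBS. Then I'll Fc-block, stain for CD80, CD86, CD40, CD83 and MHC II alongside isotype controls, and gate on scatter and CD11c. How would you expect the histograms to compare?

A precursor in the continuous arm meets Acr1 from plating, receives more on day 3 and remains exposed until harvest, so the assumed phenotype has little opportunity to fade. A cell in the late arm develops normally before meeting the protein.

Six days of exposure could conceivably kill cells and reduce staining. However, dialysed, low-endotoxin protein at roughly 0.5 µM is unlikely to be broadly toxic, and scatter gating removes many dead cells. Mimicking this phenotype would require substantial death within the gate that somehow spared CD40. A viability dye would confirm the point cheaply.

Harvesting can itself trigger maturation, but that takes hours in the warm. Prompt, cold staining should preserve the differences. Cells also mature spontaneously overnight, so the late arm needs its PBS comparison on day 7.

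Continuous exposure should shift CD86 and MHC II to the left of matched PBS, often appearing as a smaller bright peak in a broad or bimodal distribution. CD40 should overlap PBS, and isotypes should remain low. The late arm should resemble PBS or shift right if Acr1 activates differentiated cells. The assumption does not fix that response, or those of CD80 and CD83.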